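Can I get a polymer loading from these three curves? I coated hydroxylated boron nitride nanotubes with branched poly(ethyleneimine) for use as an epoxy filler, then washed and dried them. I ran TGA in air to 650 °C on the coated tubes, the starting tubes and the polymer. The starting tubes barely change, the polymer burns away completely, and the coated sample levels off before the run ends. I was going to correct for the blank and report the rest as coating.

A TGA curve records the combined loss from everything in the pan that evaporates, decomposes or burns. Subtracting a blank works provided that the support behaves the same way with and without its coating.

That condition can fail for polyamines on oxidized carbon nanotubes. The carbon appears to burn along with the polymer, at temperatures the bare tubes survive, and gets counted as coating. Those samples call for nitrogen elemental analysis.

Your tubes are boron nitride, however. They have no carbon framework to burn, and they resist oxidation in air well beyond 650 °C. Go ahead with your plan.

Normalize each curve to its dry mass, then read the percentage loss, L, at the same temperature on the final plateau. Calculate polymer wt% = 100 × (L_coated − L_bare)/(L_polymer − L_bare). Because your polymer leaves no residue, L_polymer is 100. Take care over the dry baseline, since poly(ethyleneimine) holds water, and report the mean and spread of a few runs.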